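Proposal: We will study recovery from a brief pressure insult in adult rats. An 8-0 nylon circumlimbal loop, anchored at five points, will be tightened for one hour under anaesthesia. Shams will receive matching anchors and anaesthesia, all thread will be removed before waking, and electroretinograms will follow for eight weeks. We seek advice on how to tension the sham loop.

Review: A sham so close to the treatment could reproduce some of its effect and make the injury look smaller. Fly researchers meet this when an inactivated synaptic blocker alters neuronal branching, possibly through residual activity.

Your eight-week follow-up brings that to mind, because flat loops can cause hypertension after three to five weeks of wear. Retained shams therefore need visible slack and weekly pressure validation. But the delayed rise requires a loop on the eye, and yours come off on the day of surgery. Use the ordinary sham: lay the thread flat without indenting the globe, and remove it after the same hour.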